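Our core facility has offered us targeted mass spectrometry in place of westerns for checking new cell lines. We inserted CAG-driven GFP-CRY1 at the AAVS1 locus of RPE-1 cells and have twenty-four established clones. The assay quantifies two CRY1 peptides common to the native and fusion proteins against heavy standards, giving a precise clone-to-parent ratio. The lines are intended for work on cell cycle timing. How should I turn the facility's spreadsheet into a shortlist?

The standard approach is to shortlist ratios above one, but that assumes a working transgene must raise total protein. CRY1 suppresses its native gene and the PER proteins that slow its destruction. Sustained expression may therefore give a ratio below one alongside far more mRNA and stronger repression. Shared peptides report that same total, however precise the instrument.

Use the spreadsheet to describe clones, and exclude none on its ratios. You still need one GFP blot to establish that the fusion is full length. For every positive, including dim ones, measure DBP by qPCR against identically cultured parental cells, using 2^(−ΔΔCt) and a nonglycolytic reference. Shortlist those whose decrease consistently exceeds the spread among control replicates, favoring clones with lower PER1 and PER2 and higher BMAL1. If a ratio is low, check total CRY1 mRNA for silencing.

There is little evidence on how common or large such protein decreases are, so compare several independent responders. Report them as having greater CRY1 activity, and list their measured abundance separately.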